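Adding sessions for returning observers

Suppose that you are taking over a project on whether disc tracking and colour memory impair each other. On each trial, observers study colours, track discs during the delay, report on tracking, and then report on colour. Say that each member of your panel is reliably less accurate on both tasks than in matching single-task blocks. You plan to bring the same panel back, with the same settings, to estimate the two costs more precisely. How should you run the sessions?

Tracking performed within a colour memory delay often shows no cost, and such a null result is weak evidence of independence. Your panel shows reliable costs in both tasks, so that difficulty does not arise.

1. Keep the present trial sequence, because it already detects both effects in these observers.
2. Keep the single-task blocks, because they supply the baselines.
3. Calculate each cost as logit(single accuracy) minus logit(dual accuracy), where logit(p) = ln[p/(1−p)], to put both on one scale.
4. Pool the sessions for each observer to improve precision, and report mutual interference.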